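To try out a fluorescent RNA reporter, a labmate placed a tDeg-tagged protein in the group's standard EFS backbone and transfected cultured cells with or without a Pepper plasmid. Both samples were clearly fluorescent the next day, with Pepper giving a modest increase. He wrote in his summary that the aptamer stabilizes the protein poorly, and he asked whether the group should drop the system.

Two bright samples with a small gap between them typically arise when cells make a degron-tagged protein faster than they can remove it. Protein then accumulates without any aptamer, inflating the denominator of the activation ratio. His result therefore says little about how well Pepper works.

In transient HEK293T transfections, EFS can be enough to cause this. Expect roughly twofold activation there, against something like tenfold from the weaker UbC. Going down to miniCMV keeps the control dark but gives up some signal.

Before abandoning anything, he should confirm the plasmid and repeat the paired transfection with UbC and miniCMV, matching Pepper expression and measuring at his intended time. He should compute mean fluorescence with Pepper over mean fluorescence without it, and take the largest value that comes with an almost dark control and adequate brightness. Measuring reporter mRNA by qRT-PCR will show whether the glow follows expression.

Overloaded degradation is an inference, and the evidence covers few conditions. His own comparison should determine which promoter suits his cells.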